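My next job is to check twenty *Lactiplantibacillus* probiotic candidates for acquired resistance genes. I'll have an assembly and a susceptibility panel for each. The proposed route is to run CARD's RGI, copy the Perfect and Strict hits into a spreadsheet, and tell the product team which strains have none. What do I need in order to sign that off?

An empty row would only tell me that nothing cleared its gene's bitscore cutoff, and those cutoffs can be tight. In *Flavobacterium psychrophilum*, a complete floR variant at about 99% protein identity misses by around 1% in the 2023–2024 online RGI. It lands in Loose and drops out of sight unless nudged to Strict. Something similar could happen in my lactobacilli, and looking costs little.

Ideally I'd feed our settings a known carrier of each variant I care about. For an open-ended screen I can't have carriers for everything, so I need `rgi main --include_loose` on all twenty.

Loose also holds distant relatives, so I can't count everything in it. I'll provisionally keep hits with at least 80% protein identity and 80–120% of reference length. For each, I'll check that the alignment covers most of the reference and see how far the score falls short. Then I'll run ResFinder with imperfect matches retained. Agreement would support presence, while the susceptibility panels speak to function.

I'll write "not detected" only after both searches, and hold back any strain with a convincing near match.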